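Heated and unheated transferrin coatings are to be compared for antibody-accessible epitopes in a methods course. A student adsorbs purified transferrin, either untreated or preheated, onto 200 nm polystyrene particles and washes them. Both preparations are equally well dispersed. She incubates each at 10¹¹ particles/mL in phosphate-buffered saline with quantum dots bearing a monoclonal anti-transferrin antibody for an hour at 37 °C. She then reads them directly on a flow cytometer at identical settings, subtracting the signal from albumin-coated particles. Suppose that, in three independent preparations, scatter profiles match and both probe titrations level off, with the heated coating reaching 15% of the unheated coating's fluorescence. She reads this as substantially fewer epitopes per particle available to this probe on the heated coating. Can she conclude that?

The first thing I notice is that a cytometer is built to see cells one at a time, and these are tiny particles at 10¹¹ per mL. That's a hundred per picolitre, so even a few picolitres of illuminated volume holds hundreds at once. She isn't measuring single particles, then. Each reading is the summed fluorescence of a crowd.

Does that spoil a claim about epitopes per particle? It would if she wanted an absolute count or a distribution, or if one crowd were bigger than the other. But the particle concentration, dispersion and settings are the same, and the matching scatter supports similar amounts of polystyrene in the beam. Getting 15% from numbers alone would take nearly sevenfold fewer particles, which should show in the scatter. So crowd size cancels, leaving a ratio of average signals per particle.

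What about unbound quantum dots, since she reads without washing them away? They're in the beam too, but they're also there with the albumin particles, so the subtraction deals with them. Binding depletes the free pool, which could make her subtract somewhat too much, but that can't create a large gap between coatings that bind equally. And if denatured transferrin is stickier than albumin, that would raise the heated signal and make her understate the loss.

Could the heated coating have just as many sites, only weaker ones? At a single probe concentration I'd worry, but both titrations level off, and weaker binding alone would shift the curve without lowering its plateau. The plateaus also rule out running short of probe. Bulky dots might crowd each other on the unheated surface, but that again narrows the gap. And the same dots sit an antibody's length from protein on the same plastic, so there's no plausible source of sevenfold quenching.

Now, heating might have reduced how much transferrin adsorbed, turned the epitope toward the plastic, or destroyed it. She can't tell which, but each leaves fewer epitopes available to this probe, and that's all she claims. With three independent preparations, it isn't one bad batch either.

So yes, she can conclude that the heated coating offers this probe substantially fewer accessible epitopes per particle, on average.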